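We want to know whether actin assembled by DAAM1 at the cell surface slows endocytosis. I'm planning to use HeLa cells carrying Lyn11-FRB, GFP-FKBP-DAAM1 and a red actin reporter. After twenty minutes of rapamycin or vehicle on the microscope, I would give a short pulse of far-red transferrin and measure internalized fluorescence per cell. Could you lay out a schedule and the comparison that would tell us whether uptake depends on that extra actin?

The biggest change is to recruit DAAM1 during a latrunculin pulse. In your cells, the intact actin network limits the fusion's movement, and rapamycin alone barely relocates it even in an hour. Your two groups would have much the same DAAM1 distribution, so equal uptake would tell you nothing. Waiting about a day may improve recruitment, but appears toxic.

1. Record baseline images of GFP and actin, and save the stage positions.

2. Apply 1 µM rapamycin plus 500 nM latrunculin A. Give control dishes the same latrunculin with vehicle. This matters especially here, because disrupting actin can itself affect endocytosis.

3. Image about once a minute. A practical moment to wash is when DAAM1 lines the membrane and actin has collapsed into small foci, generally after 15–20 minutes. Have warm medium ready, as the foci survive only about five minutes with rapamycin present. You needn't wait for the cytoplasm to empty of GFP.

4. Wash into medium containing 1 µM rapamycin and no latrunculin. Wash controls on the same schedule into vehicle medium.

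5. Resume imaging at once. Controls will rebuild a cytoplasmic network, while recruited cells will gain actin at the membrane and lose it centrally. Use your first movies to choose a recovery time when that contrast is clear.

6. At that time, give every dish an identical transferrin pulse. Chill, strip surface transferrin with an acid wash, fix, and measure the internal signal at the saved positions.

7. Run both treatments in cells expressing GFP-FKBP in place of the formin fusion, to account for effects of rapamycin and dimerization themselves.

For each construct, divide uptake with rapamycin by uptake without it, using independent experiments as replicates. If the ratio is lower for DAAM1, conclude that its recruitment, with the accompanying actin assembly, slows uptake. If the ratios match despite clear membrane actin gain, report no detectable effect on transferrin uptake.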